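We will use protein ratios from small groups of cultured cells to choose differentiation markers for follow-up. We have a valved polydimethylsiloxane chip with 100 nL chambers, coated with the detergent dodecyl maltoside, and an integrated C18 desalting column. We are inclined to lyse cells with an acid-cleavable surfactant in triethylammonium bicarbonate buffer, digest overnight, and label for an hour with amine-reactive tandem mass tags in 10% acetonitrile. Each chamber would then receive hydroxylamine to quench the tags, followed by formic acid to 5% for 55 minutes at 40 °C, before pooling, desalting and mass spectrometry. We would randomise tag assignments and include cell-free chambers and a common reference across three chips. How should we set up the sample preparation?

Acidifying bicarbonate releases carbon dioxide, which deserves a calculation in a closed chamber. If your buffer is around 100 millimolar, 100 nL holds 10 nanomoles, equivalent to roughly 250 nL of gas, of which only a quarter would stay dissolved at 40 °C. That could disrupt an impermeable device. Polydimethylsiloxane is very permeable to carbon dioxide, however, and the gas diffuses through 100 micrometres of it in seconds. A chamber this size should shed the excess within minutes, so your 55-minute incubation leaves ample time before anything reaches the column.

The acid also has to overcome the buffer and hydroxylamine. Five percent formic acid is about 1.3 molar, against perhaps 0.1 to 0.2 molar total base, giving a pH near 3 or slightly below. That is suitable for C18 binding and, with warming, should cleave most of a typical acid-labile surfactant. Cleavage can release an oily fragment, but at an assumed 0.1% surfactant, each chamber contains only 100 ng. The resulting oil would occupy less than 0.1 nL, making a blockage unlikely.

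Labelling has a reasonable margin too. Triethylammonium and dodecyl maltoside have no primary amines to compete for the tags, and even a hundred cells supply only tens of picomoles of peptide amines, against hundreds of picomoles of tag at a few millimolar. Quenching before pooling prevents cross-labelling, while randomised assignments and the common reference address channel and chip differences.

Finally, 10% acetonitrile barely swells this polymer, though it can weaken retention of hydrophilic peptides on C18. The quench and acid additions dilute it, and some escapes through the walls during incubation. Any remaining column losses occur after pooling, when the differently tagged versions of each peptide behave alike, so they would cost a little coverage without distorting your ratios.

Those quench and acid additions come from tube protocols, though, so do they behave equally well inside this polymer? No calculation from your conditions can settle that. It has been found experimentally that hydroxylamine followed by formic acid can produce bubbles and darken polydimethylsiloxane channels, and a bubble in 100 nL can displace sample or obstruct flow. The evidence is thin and qualitative, and decomposition of hydroxylamine is only a suspected cause. Tris, whose primary amine also consumes spare tag, avoids the trouble even with bicarbonate present.

Keep your preparation through labelling, then add 200 mM Tris at pH 8 to about 50 mM and shake for an hour. Follow with an equal volume of 10% formic acid for 55 minutes at 40 °C, then pool and desalt. Leave room for about 2.7 times the labelling volume, and first run the reagents through a blank chip to see that it stays clear. I am reasonably confident in this substitution, although the conditions may not be optimal.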